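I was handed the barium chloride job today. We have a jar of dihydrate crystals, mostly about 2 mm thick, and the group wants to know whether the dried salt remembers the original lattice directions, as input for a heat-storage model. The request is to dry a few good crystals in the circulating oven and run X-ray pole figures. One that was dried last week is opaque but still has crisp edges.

Crisp edges tell me little about the inside. Gypsum this big keeps its shape and even grows aligned surface needles, yet its bulk product is essentially random. The likely reason is that water cannot get out, so the interior dissolves and reprecipitates regardless of oven circulation. Gypsum ground to micrometre size beforehand does keep its orientation.

My salt also releases water and is very soluble, so flat pole figures might only reflect my choice of crystal size. I don't know that it behaves like gypsum, and I will have to test that.

I'll grind some below 35 µm with dust containment, confirm that it is still the dihydrate, and only then dry it alongside intact crystals. I'll work out its own expected mass loss and store everything under dry nitrogen.

The intact pieces get pole figures. The grains get brief electron diffraction at several positions, once I have checked their tolerance of vacuum and beam. If formerly single grains give single-crystal product spots, I have support for inheritance even if the big pieces give rings.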